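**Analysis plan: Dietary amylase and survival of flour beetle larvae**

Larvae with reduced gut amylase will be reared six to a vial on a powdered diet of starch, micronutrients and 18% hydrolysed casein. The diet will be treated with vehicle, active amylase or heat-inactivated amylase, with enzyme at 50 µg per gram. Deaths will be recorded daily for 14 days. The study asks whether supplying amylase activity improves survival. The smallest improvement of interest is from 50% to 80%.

**Design rationale.** An enzyme supplement can improve survival merely by being eaten when an animal cannot release enough protein from its food. Here, each gram of diet contains 180 mg of hydrolysed casein, which larvae can use without amylase. A further 50 µg of protein is nutritionally negligible. We will therefore use the standard three groups and expect the two controls to have similar survival.

1. **Sample size.** For 80% power at two-sided α = 0.05, each group requires n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², where p₁ and p₂ are survival proportions. Values of 0.50 and 0.80 give 36 larvae.

2. **Shared housing.** We will multiply by 1 + (m−1)ρ, with m = 6 larvae per vial and an assumed within-vial correlation of ρ = 0.1. This gives 54 larvae, or nine vials, per group. We will check the assumed correlation against colony records before starting.

3. **Allocation.** Larvae will be randomized to vials, and vials to treatments. All diets will receive the same volume of vehicle, and the person scoring deaths will see only coded labels.

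4. **Enzyme checks.** We will confirm that the heated stock has no detectable activity. Active enzyme will be assayed in the prepared diet and in guts from separately fed larvae.

5. **Primary analysis.** We will plot Kaplan–Meier curves and fit a Cox model with standard errors clustered by vial. Survivors will be censored on day 14, and proportional hazards will be checked with Schoenfeld residuals. The primary comparison is active enzyme versus vehicle.

6. **Control check.** Heated enzyme will be compared with both other groups. An unexpected benefit over vehicle will prompt tests for residual activity or contaminants.

7. **Reporting.** We will give hazard ratios and day-14 survival with 95% confidence intervals. Better survival with active enzyme than with both controls will be interpreted as rescue by amylase activity.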